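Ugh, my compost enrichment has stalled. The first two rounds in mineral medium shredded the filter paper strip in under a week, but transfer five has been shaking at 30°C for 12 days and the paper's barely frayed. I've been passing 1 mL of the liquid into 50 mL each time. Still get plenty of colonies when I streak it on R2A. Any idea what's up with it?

You're probably leaving the degraders behind. Many cellulose degraders cling to the fibres, so passing liquid favours free-swimming organisms living on released sugars. Those grow happily on R2A, so the colonies tell you little. Once they dominate, they may also take enough sugar to hold back the remaining degraders. Some mixtures catch up, so keep the stalled flask another two weeks to see whether it's just slow.

Go back to the earliest active flask you have, or fresh compost, and transfer a piece of fraying paper about 5 mm square. Pass it as soon as the strip softens, usually every five to seven days.

To separate the causes, likeliest first, set up these flasks from that source alongside your usual liquid transfer:

1. Use paper as the inoculum with everything else unchanged. If this beats the liquid, the transfer method was the problem.
2. Use paper and add vitamins, trace elements and 0.005% yeast extract. If this does better still, you've diluted out nutrients the compost supplied.
3. Use paper and leave the flask static, with the strip half out of the liquid. Faster breakdown here suggests shaking hinders colonisation.

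Check the stalled flask's pH too, and if it's below about 6, buffer the new medium to 7. You should see fraying within a week or so. If nothing moves, restart with 0.5 g of compost in freshly made medium.

Once it's working, freeze some colonised paper in 15% glycerol at −80°C so you can always go back.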